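A Toxoplasma parasite can glide poorly when one of its kinases merely carries a fluorescent protein and an inducible destruction tag. Destroying the kinase then makes gliding no worse, so it seems unnecessary. The bulky fusion has probably done the damage already. Any attachment used to study a molecule may alter the activity being studied.

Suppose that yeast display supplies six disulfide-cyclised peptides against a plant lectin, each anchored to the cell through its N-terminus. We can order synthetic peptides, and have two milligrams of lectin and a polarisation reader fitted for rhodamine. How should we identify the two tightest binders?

Polarisation requires a modified molecule to represent the original, and an addition can obstruct contacts. The peptide corresponds to the kinase, the dye to the fusion, and binding to gliding. A good binder could thus be handicapped before the titration begins, and rejected.

The anchoring end looks safe, but a bicyclic peptide displayed on phage through its C-terminus can appear micromolar with fluorescein there, while binding at nanomolar concentrations unlabelled. That evidence is narrow, so for yeast and rhodamine it raises only a suspicion.

To settle it, order each hit unlabelled and with dye at each end separately. Titrate lectin into each conjugate, starting with about 1 nM peptide, and measure the unlabelled form by competition or surface plasmon resonance. Choose the winners by unlabelled affinity, dropping none because one conjugate binds weakly.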